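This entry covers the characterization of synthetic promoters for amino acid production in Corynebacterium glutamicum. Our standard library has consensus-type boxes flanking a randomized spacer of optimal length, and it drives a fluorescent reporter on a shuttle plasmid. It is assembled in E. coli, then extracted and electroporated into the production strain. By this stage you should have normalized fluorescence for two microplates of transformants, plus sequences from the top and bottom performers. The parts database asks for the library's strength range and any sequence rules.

Entering these results directly could record a false maximum and list weakening motifs as desirable. Very strong promoters may stop cells from forming colonies, removing most of a library while the remainder looks normal. The effect is known from one E. coli setup, so check it at both of our transformations. Steps 1 to 3 take priority.

1. Prepare a library with a spacer two bases too short and another with the random segment but no boxes. Assemble them in replicate beside the real library, matching DNA amounts and cell batches. They show what cloning delivers when there is little transcription.

2. For each host, divide library colony yield by control yield. This estimates survival, and a drop beyond replicate spread points to selection. Extra picking will not replace lethal variants.

3. Sequence several dozen clones from each library. Check motif frequencies against the boxless control and against 1/4^k, where k is the number of specified bases at a fixed position. The control accounts for uneven synthesis. Top and bottom performers alone are inadequate because both passed through the same filter.

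4. Repeat the library with weaker translation, including the previous best promoter as a recloned standard. Newly recovered stronger promoters indicate protein burden. If none appear, transcription or its RNA product may still be limiting survival, so this step never replaces the controls.

5. Fix any overrepresented motif in a fresh, otherwise random library and measure fluorescence. A motif can become common by lowering output to a tolerable level.

6. Enter the range normally if yield and composition match the controls. Otherwise, label the top value "strongest recoverable in this construct", because the true maximum may be higher by an unknown amount.

7. If the full range is essential, try repression until assay, single-copy carriage or an unrelated reporter. None is validated, so repeat steps 1 to 3 and adopt the change only if the library approaches its controls.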